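Does a band in the predicted place contain the predicted molecule? In DNA replication assays, copies that restart beyond damage are recognised because they resist cutting and stay full length. Some copies of the opposite strand also survive, for unknown reasons, and inflate that band. Whatever shares a mobility is counted together.

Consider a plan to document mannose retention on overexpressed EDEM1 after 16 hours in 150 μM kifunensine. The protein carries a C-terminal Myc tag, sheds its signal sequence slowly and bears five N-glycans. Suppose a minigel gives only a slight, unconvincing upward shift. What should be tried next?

Here too, identity rests on migration, and sharpening a band cannot distinguish additions of equal mass. Retained mannose, the counterpart of restarted DNA, would add 0.8–3.2 kDa. An uncleaved signal sequence would add roughly 2–4 kDa and be scored as sugar. Unlike the two DNA products, both could belong to one molecule, so one addition must be stripped away.

Under these conditions, treated EDEM1 still lags behind its control after N-glycan removal. Mannose therefore cannot explain everything, although delayed cleavage remains a hypothesis.

Run both denatured lysates with and without PNGase F, verifying complete digestion, and credit glycans only with the part of the gap that disappears. Then extract microsomes with 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice and ultracentrifuge. A retained signal anchor should increase the pelleted share. Exclude aggregates by checking solubility in 1% Triton X-100, and seek confirmation by N-terminal mass spectrometry.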